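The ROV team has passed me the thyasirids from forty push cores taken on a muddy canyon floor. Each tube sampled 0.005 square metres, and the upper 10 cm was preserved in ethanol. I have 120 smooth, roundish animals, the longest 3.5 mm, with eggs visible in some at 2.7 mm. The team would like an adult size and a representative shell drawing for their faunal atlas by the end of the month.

A quick caption saying "adult, reaches 3.5 mm" would present the largest animal these tubes caught as the largest the species grows. My drawing might also show a shape it outgrows, since egg-bearing clams can go on developing.

Forty cores sounds generous, but they add up to 0.2 square metres. The 95% ceiling on unseen large animals is about 3/0.2, or 15 per square metre, assuming random scatter and counting only the top 10 cm.

What I need most is a lot of mud from deeper down. I'll request any nearby dredge or trawl material that dug in well, record sizes against each gear's reach and area, and inspect all big thyasirids regardless of identification. DNA or prodissoconchs can connect them to mine. Plotting shell proportions against length will then show whether shape levels off.

Deep burial is an untested explanation, and I have no basis for guessing a bigger number. If those hauls also stop near 3.5 mm, good. If none exist, I'll caption the drawing "Largest push-core specimen, 3.5 mm; eggs at 2.7 mm; larger, differently shaped individuals may have been missed."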